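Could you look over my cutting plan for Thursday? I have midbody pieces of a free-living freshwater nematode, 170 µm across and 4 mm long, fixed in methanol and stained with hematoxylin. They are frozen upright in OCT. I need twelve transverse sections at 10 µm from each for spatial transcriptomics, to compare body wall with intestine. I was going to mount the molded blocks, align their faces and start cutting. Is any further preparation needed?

A threadlike specimen appears whole in a lengthwise section only if it rises less than its own diameter from end to end. For pieces like yours, about two and a half degrees of tilt would eliminate every full-length section. That is why a nearly complete longitudinal series calls for re-embedding on OCT already cut flat on the chuck.

Your sections are transverse, however, so your plan is fine. The blade crosses the entire width even when the worm leans slightly. A five-degree lean stretches the profile by less than one percent, and twelve sections use just 120 µm of a 4 mm piece. Re-embedding would add handling for little gain.

1. Mount each block as molded and let it reach cutting temperature.
2. Align the face and trim until the stained dot appears.
3. Advance past any damage at the cut end, and confirm under a microscope that the body wall and intestine are intact.
4. Collect twelve sections at 10 µm, keeping their OCT borders apart so that they attach properly.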